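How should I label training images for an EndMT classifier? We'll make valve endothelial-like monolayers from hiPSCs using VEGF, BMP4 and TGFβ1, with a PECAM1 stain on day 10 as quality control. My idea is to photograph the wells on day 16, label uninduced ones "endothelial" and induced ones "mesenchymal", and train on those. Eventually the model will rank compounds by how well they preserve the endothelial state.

Make sure the "endothelial" wells deserve that label on the day you photograph them. Monolayers made your way can be mostly PECAM1-positive and NFATC1-positive on day 10, yet lose both and become mesenchymal by day 16 without induction. Your model would then learn to separate two mesenchymal populations, and its rankings would say little about endothelial protection.

Results are mixed across labs, with some cultures holding for several passages. So stain uninduced day-16 wells for PECAM1, NFATC1 and ACTA2, and compare them with day-10 and induced wells. Keep an established recipe if the markers hold. If they drift, run the following beside it and switch once yield and stability are adequate. With no established recipe, start here.

1. Seed hiPSCs on Matrigel on day 0 at 50,000/cm², in E6 with Wnt3a (25 ng/mL), BMP4 (100 ng/mL) and Y27632 (10 µM).
2. Change daily on days 1–4 to E6 with FGF2 (20 ng/mL) and BMP4 (50 ng/mL).
3. Lift the cells on day 4 using 0.05% trypsin-EDTA for 3–5 minutes. Replate on Matrigel at 100,000/cm² in E6 with VEGF-165 (100 ng/mL) and Y27632 (10 µM).
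4. Feed every second day on days 5–10 with E6 and VEGF alone (100 ng/mL).
5. Hold controls in that medium until day 16, while induced wells spend days 10–16 in E6 with FGF2 (100 ng/mL) and TGFβ1 (50 ng/mL).

Expect largely endothelial controls with around 15% ACTA2-positive cells. That applies to iLB C16bm-s16 on Matrigel through day 16, and your endpoint stain will show whether another line matches it. Because even good controls contain some ACTA2-positive cells, assign your labels to whole wells.

Train only on batches whose day-16 controls retain PECAM1 and NFATC1 and show clearly less ACTA2 than induced wells, and set aside an entire qualifying batch for testing.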